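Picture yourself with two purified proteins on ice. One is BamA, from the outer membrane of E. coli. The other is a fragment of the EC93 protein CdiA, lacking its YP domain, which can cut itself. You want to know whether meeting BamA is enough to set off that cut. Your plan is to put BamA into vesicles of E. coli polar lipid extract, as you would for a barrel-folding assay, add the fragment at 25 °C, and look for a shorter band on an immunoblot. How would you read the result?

You could not trust a blank lane. In polar extract, cleavage can be undetectable even when both proteins work. Put those same proteins in DMPC, the 14:0 phosphatidylcholine, and cleavage is efficient. Extract earned its reputation in barrel folding, and validating a lipid for one activity does not validate it for another.

Why the difference? We don't know. DMPC may match the outer membrane's thickness, be easier to penetrate, or give more folded, outward-facing BamA.

We do know how to run the assay. Make BamA vesicles and empty vesicles from DMPC, side by side. Incubate 1 µM fragment, diluted from urea, with about 2.5 µM reconstituted BamA for four hours. Hold a steady 25 °C, because this lipid melts near 24 °C. Expect over 70% cleavage with BamA and about 10% without it, which is why you need the empty vesicles. The receptor-binding mutant W1519A should fall to that background, and a cleavage-site mutant should stay intact.

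So build this experiment in DMPC, and credit BamA only with the cleavage above background.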